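Dear colleague,

Treating infected cells with protease is supposed to reveal how much protein bacteria have injected, by destroying whatever remains outside. Unfortunately, protein in engulfed bacteria is spared too. A cell line that swallows more bacteria can appear more heavily injected, and uptake may explain the entire difference.

Silicone pollutant samplers have a related fault. They take up fat from tissue, and pollutants dissolved in that fat get attributed to the silicone. Because uptake varies among organs, comparisons shift as well. In each case an unwanted contribution both enlarges the number and varies between samples.

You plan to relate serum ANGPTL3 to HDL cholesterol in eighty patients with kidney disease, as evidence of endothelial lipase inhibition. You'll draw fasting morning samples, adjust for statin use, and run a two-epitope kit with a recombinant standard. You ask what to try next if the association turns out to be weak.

Before recruiting more patients, ask how much of your predictor can cause the effect. A total containing bystanders overstates the active part, and blurs its associations if their share varies. Your counterpart of the engulfed bacteria and the fat is full-length monomer. It dominates healthy serum and seems unable to inhibit the lipase, unlike the trimers that make up most of your standard. The proportion looks fairly steady in health, on thin evidence, but may vary in your patients. You could abandon a real relationship.

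Remeasure the sera with one N-terminal monoclonal serving as both capture and detection antibody, so that monomers give no signal. First confirm an early peak in size-fractionated serum, which wild-type trimer should boost and monomeric L124A should leave nearly unchanged. Test purified ANGPTL3/8 too, since that complex has two ANGPTL3 chains and could bridge the antibodies. Then relate HDL to trimer concentration, reporting the total and the trimer-to-total ratio alongside.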